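A computational chemist would naturally assume that a calculation with clean diagnostics can be trusted. Yet one popular method makes certain excited carbon rings look more antiaromatic, a magnetic classification, than a more elaborate method does. The reason is unsettled, and the usual diagnostic gives no warning.

Now take brain imaging. You match a region's responses to sounds with a layer of a neural network, and fresh volunteers confirm the match. Then you choose a metric that weights the network's features differently, and another layer wins. In each case, the reassurance came from inside one way of doing things.

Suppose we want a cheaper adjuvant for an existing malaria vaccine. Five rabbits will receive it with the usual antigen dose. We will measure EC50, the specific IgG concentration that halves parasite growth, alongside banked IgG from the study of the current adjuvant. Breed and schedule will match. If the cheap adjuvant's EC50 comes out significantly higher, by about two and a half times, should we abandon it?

Our significance test is another inside check. It sees variation among rabbits raised together, and nothing of what changes from one study to the next. The cohort sits where the method or metric sat, and we might discard a perfectly good adjuvant.

So we couldn't decide. Rabbit cohorts given the very same vaccine can differ two- to threefold in EC50. That rests on little evidence, has no known cause, and could run either way. Matching breed isn't a proven protection. And while the chemist can recalculate, we must immunize again. Allocate one batch randomly to the two adjuvants and negative controls, at one facility over the same weeks, and take the ratio from those groups. Use the bank only to ask whether its own readings have drifted and, if they haven't, whether the fresh current-adjuvant group departs from it.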